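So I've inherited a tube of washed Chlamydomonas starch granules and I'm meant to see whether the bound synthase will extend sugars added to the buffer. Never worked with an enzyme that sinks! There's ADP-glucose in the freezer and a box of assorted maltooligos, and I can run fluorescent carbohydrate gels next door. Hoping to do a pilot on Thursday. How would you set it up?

I'd use maltotriose, which granule-bound synthase extends well, and spin to separate enzyme from products. Try 1 mg granules in 100 µL of 50 mM Tricine, pH 8, with 3 mM ADP-glucose and 10 mM maltotriose. Dispense the slurry with a cut tip and shake at 30 °C.

If you have maltooctaose, run it in parallel at 10 mM. Chains that long may gain several glucoses per encounter, giving a faint, long ladder. Your granules may not show this length dependence, so compare lanes.

Run separate tubes for 0, 30 and 120 minutes and overnight. Include boiled granules, no added sugar, and no ADP-glucose, which exposes contaminating hydrolases or transferases.

Spin first, then boil only the supernatant for five minutes. Dry 5 µL for ANTS labelling and run beside your maltooligos, looking for longer, donor-dependent bands.

Keep the pellets, since long products can stay trapped. If nothing appears, try 50 mM maltotriose and check for ADP release to confirm the granules are active.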